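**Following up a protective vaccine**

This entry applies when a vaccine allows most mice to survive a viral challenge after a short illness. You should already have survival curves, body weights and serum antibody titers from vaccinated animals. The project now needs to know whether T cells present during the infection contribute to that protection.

1. **Assign vaccinated mice concurrently to isotype, anti-CD4, anti-CD8 or both.** Never screen with the mixture alone. An unrestrained subset can do harm, so removing both may spare animals that removing either would kill.

2. **Power the single-antibody groups.** Moderate effects are easily missed. If two thirds of controls survive, detecting a drop to 40% takes 70–80 mice per group.

3. **Count both subsets in the infected organ of spare animals.** Blood may misrepresent tissue depletion.

4. **Sustain depletion, weigh daily and assay survivors' tissues around day 21.** Survival and early titers can conceal slow recovery and lingering virus.

5. **Apply log-rank tests against isotype at 0.05/3.** Add corrected tests of the mixture against each antibody, because these expose reversal.

6. **Pursue any change in survival, recovery or clearance.** Nonsignificance alone proves little, so close the question only when all three intervals exclude relevant effects.

7. **Check your model's pattern on all three outcomes.** Reversal comes from one immunodeficient model, is absent from several others, and may not occur after vaccination.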